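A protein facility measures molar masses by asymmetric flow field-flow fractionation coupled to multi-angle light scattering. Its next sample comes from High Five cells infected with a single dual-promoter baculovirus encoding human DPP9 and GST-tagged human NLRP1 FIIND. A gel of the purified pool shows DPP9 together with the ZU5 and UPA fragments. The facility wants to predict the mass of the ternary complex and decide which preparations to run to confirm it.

Coexpress an additional SUMO–UPA construct, fused directly at residue 1213, and run the present material as its control. This advice follows from what reaches the detector.

Each ternary complex consumes one whole FIIND plus a second UPA, whose native N-terminus occupies a DPP9 active site. Autocleavage gives two bands on a denaturing gel, but in solution those fragments remain one particle. The dual-promoter virus therefore supplies very little free UPA, whereas SUMO removal inside the cells supplies it directly.

FIIND alone still binds well enough to survive pull-down and preparative gel filtration. However, the flow channel dilutes and separates proteins, as a SEC–MALS column does. At free FIIND concentration F, occupancy is F/(Kd + F). Taking Kd as 3 µM and F as 0.2 µM gives about 6%, so expect nearly bare DPP9 dimer at 200 kDa.

Adding one FIIND and one UPA predicts 200 + 35 + 18 = 253 kDa. Findings vary among labs, and loading may change with concentration, so fit overlapping peaks individually and verify that this species requires SUMO–UPA.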